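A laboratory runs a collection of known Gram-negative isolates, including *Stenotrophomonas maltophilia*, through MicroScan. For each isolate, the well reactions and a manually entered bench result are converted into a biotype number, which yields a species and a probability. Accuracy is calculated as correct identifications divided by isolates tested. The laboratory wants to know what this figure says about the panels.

Write the identification as I = f(W, O), where W represents the wells and O the oxidase entry. For *S. maltophilia*, O depends on both strain and product. Thus I can be wrong while W is right.

If this species forms a fraction s of the collection, and oxidase misdirects a fraction m of it, accuracy falls by s × m. A tenth multiplied by a quarter would cost 2.5 percentage points.

Standard controls contain no *S. maltophilia* and cannot reveal m. Therefore, test two manufacturers' products on those controls plus ideally ten or more confirmed outside isolates, using shared overnight blood agar cultures and specified reading times. Give precedence, in advance, to the product reading this species negative while detecting positive controls.

Repetition preserves product bias, so confirm suspect positives with the other product, keeping those both detect. Then hold W fixed and recalculate I. Correct identification at 85% probability or more implicates O. Report accuracy before and after, with products and lots.

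Evidence on m is scant, so estimate it locally.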